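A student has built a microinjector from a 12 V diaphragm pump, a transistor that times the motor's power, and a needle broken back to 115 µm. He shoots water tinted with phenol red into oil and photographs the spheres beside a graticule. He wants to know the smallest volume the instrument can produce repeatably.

Ejection requires pressure above 2γ/R, twice the interfacial tension divided by the meniscus radius. If the starting pump builds pressure at rate s, the wait is 2γ/(Rs). Weak drive lengthens that wait and probably makes it erratic, forcing longer pulses and roughly doubling the minimum drop.

It follows that he should use maximum pressure. He starts at 10 ms, steps down by 1–2 ms, and keeps the briefest pulse whose replicate volumes, πd³/6 for diameter d, stay consistent. This simple model is unproven, so he should verify that setting with new drops.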